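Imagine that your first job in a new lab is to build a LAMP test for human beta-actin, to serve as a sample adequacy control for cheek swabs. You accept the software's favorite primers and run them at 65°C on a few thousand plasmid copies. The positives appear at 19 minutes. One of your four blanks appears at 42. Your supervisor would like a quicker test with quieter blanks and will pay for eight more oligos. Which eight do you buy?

Most of you would ask the software for its next suggestions. But those will all have F1c and B1c segments of about 20-22 bases, melting near 65°C, and the best assay often lies well below that. These segments form stems by folding back onto their own strand. A Tm calculator assumes two separate strands, so it probably underrates them. Meanwhile, the extra bases may give your primers more ways to misfold or stick together.

So buy four FIP/BIP pairs with progressively shorter stems. First, freeze F2, B2, the outer primers and the loop primers. Then take bases off the 5′ ends of both F1c and B1c. Do both at once, because an untouched partner may keep generating background.

Work out the nearest-neighbor Tm for each stem by itself, remembering that calculators disagree by several degrees. Aim for 17 bases and 57°C, then 15 or 16 and 52°C, then 14 and 47°C, and finally 12 and 40°C. Give AT-rich stems a little more length. Yes, I said forty. Some sets only quiet down around there, although by ten bases you should expect to lose speed. Include a conventional pair only if you have room. Before ordering, be strict about dimers in the complete FIP and BIP, your longest and most concentrated primers.

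Now run replicate positives and blanks for 90 minutes. Skip no pair, because the trend is bumpy. Give each the grade of its worst blank: A for minimal signal, B for weak endpoint signal, C for amplification after 45 minutes, and D for anything earlier. Keep the fastest pair in the best grade, even if a slightly longer one beats it on time. If nothing is clean, pick another target site.

Finally, these numbers come from a narrow base of evidence. Another enzyme or temperature may shift them, and the effect on detection limit is unsettled. Run about twenty negatives and a dilution series in swab matrix. On a gel, expect ladders from true product and usually smears from false product.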